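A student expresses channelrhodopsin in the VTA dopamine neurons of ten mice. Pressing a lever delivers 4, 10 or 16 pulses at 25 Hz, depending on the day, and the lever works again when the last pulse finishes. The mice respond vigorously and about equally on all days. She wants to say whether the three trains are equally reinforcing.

**1. Do equal rates establish equal reinforcement?**

They do not. When stimulation is always available, even a modest train can keep a mouse pressing as fast as it can. A stronger one has no room to show its advantage.

**2. What should she run instead?**

She should withhold reward for 1 s after each train ends, because stronger trains sustain responding across a gap that weaker ones cannot bridge. Using one uncued train length per session, she runs ten minutes each at waits of 0, 1, 3, 10 and 0 s, the last checking fatigue. She takes square roots of presses in each block's final five minutes and tests the within-subject length-by-wait interaction. Any advantage should survive excluding presses during light.

**3. Will that schedule necessarily work?**

No, its support is thin and results vary between labs. Three seconds can depress mouse responding for every train, yet rats can work through 20 s intervals. She should pilot, extending the wait if nothing drops and trimming it if everything does. Ratios of 5–10 also deserve a pilot. Although effort requirements can abolish pressing, these can separate 20 from 50 Hz in rats, a difference of frequency rather than length.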